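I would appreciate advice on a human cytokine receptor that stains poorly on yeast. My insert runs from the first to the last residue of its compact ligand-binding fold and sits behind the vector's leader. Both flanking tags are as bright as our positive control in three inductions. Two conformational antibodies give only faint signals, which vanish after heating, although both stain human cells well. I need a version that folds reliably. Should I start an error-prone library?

Most people would try mutagenesis next, and here they would be right. Trimming comes first when a hydrophobic membrane-proximal stretch or native signal peptide remains, since either can depress both tags along with antibody binding. Your insert contains only the fold, and its bright tags agree with that, so an unstable fold is the reasonable suspect. Introduce about three nucleotide changes per gene and sort for conformational binding relative to display. Check the hits with an antibody unused in sorting, a heat denaturation curve, and size-exclusion chromatography of the soluble protein.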